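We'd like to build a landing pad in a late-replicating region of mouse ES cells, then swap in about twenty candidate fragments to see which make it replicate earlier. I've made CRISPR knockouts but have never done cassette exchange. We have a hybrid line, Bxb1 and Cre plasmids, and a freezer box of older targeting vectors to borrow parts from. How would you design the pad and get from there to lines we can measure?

I'd use Bxb1 cassette exchange on one allele, designed so that the finished lines contain no selection marker. Markers driven by mouse PGK or CAG can advance replication themselves, so a borrowed cassette left in place could make every fragment look positive.

- Choose a site well inside a late, gene-poor domain, confirmed late on both alleles in your line, with enough SNPs to use the untouched allele as an internal control.
- Build the pad as PGK-puro-deltaTK between two attP sites with different central dinucleotides, which makes exchange directional. Keep the promoter inside the sites so it leaves too, and sequence all borrowed parts.
- Knock it in with Cas9 and roughly 800 bp arms, selecting at about 1 µg/mL puromycin. Check both junctions, allele, copy number and karyotype, and bank two clones. Late regions can silence markers, so maintain puromycin until just before exchange.
- Put each fragment between matching attB sites in a promoterless donor. Cotransfect with Bxb1, starting at equal plasmid amounts, wait five to seven days off puromycin for TK to decay, then select at low density in 2 µM ganciclovir.
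- Pick 12 to 24 colonies each. Silencing and allele loss also give survivors, so confirm both junctions, loss of the marker, absence of backbone and retention of both parental alleles.

Pilot with an empty exchange, size-matched neutral DNA and a known early replication control element before making all twenty. The neutral lines should stay late, and a shift with the known element shows that the site can respond.

If silencing swamps the ganciclovir selection, add a floxed neo cassette inside the donor's attB sites, select with G418, and remove it with Cre before measuring. That costs another cloning round but makes rare exchanges easier to recover. If you need to screen with neo still in place, drive it with human PGK, which rarely shifts timing when its transcript is short and terminated. Older vectors usually carry mouse PGK, so check the sequence. Confirm that a cassette-only line stays late, and retest hits after excision.

Screen two or three independent clones per fragment by allele-specific BrdU-IP qPCR, then run Repli-seq on hits and controls. Allow about two months for the pad and another two or three for the panel.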